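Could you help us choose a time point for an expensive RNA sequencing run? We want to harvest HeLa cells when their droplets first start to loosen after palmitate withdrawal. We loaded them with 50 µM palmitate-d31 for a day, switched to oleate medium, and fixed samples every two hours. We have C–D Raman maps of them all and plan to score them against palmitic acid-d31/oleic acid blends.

Change the standards before choosing a time. Your starting droplets are probably ordered, with a narrow, low-wavenumber band that those blends can miss at any ratio, obscuring the first loosening. Use dried DOPC/DPPC-d62 mixtures at ratios x = 0–8, which span nearly all cellular band shapes. Confirm that they overlay early and late droplets, interpolate between them, and fit each spectrum for x with background and baseline terms. Expect time zero to resemble almost pure DPPC-d62. Harvest when x first rises beyond replicate scatter. Flag droplets peaking below pure DPPC-d62 as out of range, since they may loosen before x moves.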